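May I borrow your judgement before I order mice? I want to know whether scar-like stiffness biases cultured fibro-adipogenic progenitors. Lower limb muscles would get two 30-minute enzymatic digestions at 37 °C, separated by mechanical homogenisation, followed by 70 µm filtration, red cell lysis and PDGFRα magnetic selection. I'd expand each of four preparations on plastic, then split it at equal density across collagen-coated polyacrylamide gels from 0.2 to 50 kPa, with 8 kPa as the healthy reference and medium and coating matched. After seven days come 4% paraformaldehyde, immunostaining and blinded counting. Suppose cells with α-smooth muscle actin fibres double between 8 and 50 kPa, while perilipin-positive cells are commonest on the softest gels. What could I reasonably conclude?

I start with what stiffness gels were developed on: fibroblasts and mesenchymal stromal cells that attach to collagen, pull on it and remain able to change phenotype. Fibro-adipogenic progenitors share those properties, provided preparation preserves them.

Could digestion, homogenisation and bead selection remove their ability to take both fates? To mislead me, that damage would have to persist through expansion and largely close off one outcome. Yet both outcomes appear, and every gel receives cells from the same preparation. Isolation stress therefore cannot plausibly explain the gradient.

I take expansion on plastic a little more seriously, because cells can retain a mechanical memory favouring myofibroblasts. That would probably raise the baseline and narrow the differences. It would defeat the experiment only if cells stopped responding, and a doubling shows that they still do. I would simply keep expansion short and consistent.

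Could selective attachment or growth explain the counts? Cells may spread and proliferate less at 0.2 kPa, but both 8 and 50 kPa should support good attachment, so selection alone seems an unlikely source of a twofold shift. Reporting positive fractions alongside total nuclei would expose a large imbalance.

I would conclude that scar-like stiffness biases these plastic-expanded progenitors towards a myofibroblast phenotype relative to 8 kPa, while very soft substrates favour adipogenic differentiation in this medium. That is a population response in culture, which leaves irreversible commitment and behaviour in living scar open. The design answers your question, and I would order the mice.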